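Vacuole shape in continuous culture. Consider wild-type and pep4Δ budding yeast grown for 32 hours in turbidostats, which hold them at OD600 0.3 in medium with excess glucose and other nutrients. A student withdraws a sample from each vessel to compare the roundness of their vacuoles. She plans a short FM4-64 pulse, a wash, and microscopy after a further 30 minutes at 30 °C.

Her schedule is appropriate. Chase length depends on growth state, which elapsed time alone does not reveal. A batch flask of this age may be entering stationary phase, when dye delivery calls for about 3 hours in wild type and separately tested chases in the slower pep4Δ and atg15Δ mutants. A turbidostat at low density continually supplies fresh nutrients, so its cells remain exponential. She should therefore chase both samples for the standard half hour, confirm the rims by transmitted light as usual, and measure their shape.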